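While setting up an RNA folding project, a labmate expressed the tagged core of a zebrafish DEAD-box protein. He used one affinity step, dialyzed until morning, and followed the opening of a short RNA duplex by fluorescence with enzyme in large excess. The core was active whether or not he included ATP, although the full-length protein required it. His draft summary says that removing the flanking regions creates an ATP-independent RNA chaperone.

The summary assumes that adding no ATP means none was present. A truncated core may retain nucleotide that the full-length protein sheds, and with excess enzyme that supply could outnumber the duplexes. The sparse, indirect evidence for this may not extend to RNA helicases, so he should check his own preparation.

He should measure A260/A280 on both constructs against their dialysis buffer. A core near 1 beside a parent near 0.6 suggests bound nucleotide or nucleic acid. He should then continue dialysis with fresh buffer until the ratio stabilizes around 0.6, checking the protein by SDS-PAGE. If it will not fall, he should look for host RNA.

The deciding experiment compares equal concentrations of the earlier and later samples, each with and without ATP. A newly acquired ATP requirement supports carryover, whereas complete inactivity suggests damage. A Walker A lysine-to-alanine core and a gel of the RNA help exclude contaminating enzymes. Persistent activity would justify examining ribonucleases and passive melting.

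For now, he can claim only duplex opening "without added ATP."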